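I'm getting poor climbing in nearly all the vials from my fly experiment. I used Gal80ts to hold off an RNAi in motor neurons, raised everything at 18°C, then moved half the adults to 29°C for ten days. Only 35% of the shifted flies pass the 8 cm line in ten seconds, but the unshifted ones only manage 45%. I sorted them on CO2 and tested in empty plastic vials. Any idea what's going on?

With both groups poor, I'd suspect the assay first, as healthy young flies usually manage 80% or more.

1. CO2 can impair climbing for hours, so keep sorting brief and allow 24 to 48 hours of recovery.
2. Static or cold may be slowing them. Try glass vials, acclimate both groups at 23 to 25°C for an hour, and test at a consistent time of day.
3. The RNAi may leak at 18°C, or the background may climb poorly.

To separate these, retest rested flies alongside young wild types and age-matched driver-only and RNAi-only controls. Poor wild types implicate the assay, poor parental controls suggest background or age, and poor experimental flies alone suggest leak, which a second Gal80ts copy may fix. Shift controls too, since 29°C accelerates aging and could explain your ten-point gap.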